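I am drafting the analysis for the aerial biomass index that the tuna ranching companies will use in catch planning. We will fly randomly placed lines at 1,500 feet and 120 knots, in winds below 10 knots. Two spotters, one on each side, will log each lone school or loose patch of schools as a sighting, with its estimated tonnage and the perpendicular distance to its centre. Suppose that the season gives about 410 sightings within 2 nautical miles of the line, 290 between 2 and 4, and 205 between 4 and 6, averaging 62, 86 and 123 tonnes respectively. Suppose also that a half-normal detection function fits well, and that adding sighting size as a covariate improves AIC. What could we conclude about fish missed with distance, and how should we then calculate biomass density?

Your sightings halve with distance, which suggests many missed fish, but the index concerns tonnes. The three equally wide bands contain 410 × 62 = 25,420 tonnes, 290 × 86 = 24,940 tonnes and 205 × 123 = 25,215 tonnes. Random lines should put equal expected biomass in each, and recorded biomass is essentially flat.

Could the spotters simply be missing small, distant schools? That would raise mean size, but also lower total tonnage. If the 410 − 205 = 205 missing sightings averaged an assumed 10 tonnes, the loss would be 2,050 tonnes, or 2,050/25,420 = 8%. At 40 tonnes it would be four times that. Assuming independent sightings whose size standard deviation equals their mean, the standard error of the comparison is about √(2/410 + 2/205) = 12%. Modest losses could therefore be hidden, but large ones fit poorly.

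Your definition of a sighting offers another explanation. Schools logged separately nearby may be merged into one patch farther away, giving fewer, larger sightings with tonnage conserved, just as you see. A good half-normal fit and a better AIC with size would arise under either explanation. If grouping changes with distance, that model would add supposedly missed fish that were already counted within patches.

Two things could still disguise a real decline. Spotters might overestimate distant tonnage, although this would have to cancel the losses closely in both outer bands. A blind strip beneath the aircraft could depress the first band, but would not explain why the second and third agree.

I would conclude that there is no evidence of appreciable biomass loss out to 6 nautical miles, with distant grouping the likeliest explanation. Use a strip estimate without a distance correction. For total line length L in nautical miles, density is (25,420 + 24,940 + 25,215)/(2 × 6 × L) = 75,575/(12L) tonnes per square nautical mile, with uncertainty obtained by resampling whole lines.

I am fairly confident in that estimator, and less sure of the mechanism. Check grouping and tonnage by overflying a sample of distant sightings, and present the result to the companies as an index of surface-visible biomass, since deep fish are missed at every distance.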